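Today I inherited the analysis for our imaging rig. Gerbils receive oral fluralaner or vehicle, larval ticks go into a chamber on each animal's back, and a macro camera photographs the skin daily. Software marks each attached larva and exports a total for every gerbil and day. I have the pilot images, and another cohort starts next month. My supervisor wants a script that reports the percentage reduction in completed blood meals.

I could code the decline in daily totals, but I need to think about what that measures. A camera has the same blind spots as a microscope. Larvae under fur or at the chamber rim can feed and leave unrecorded. Dead larvae stay in the picture, and late arrivals cancel out departures. The script could print 100% while ticks were getting through. Filtering for swollen larvae would not fix this, since some die and shrivel where they sit.

For the pilot, I will report net change in attachment and state that completed feeding was not measured. The next cohort needs the ticks themselves collected.

1. I will put 40 larvae on each of about ten treated and ten concurrent control gerbils per time point.
2. Each gerbil gets its own wire cage over a water moat, and detached larvae must be able to leave the chamber. I will search twice daily from infestation through day 4, longer if live larvae are feeding, and log flat and replete larvae separately.
3. The script will compute 100 × (C − T) / C from the mean replete counts per control gerbil (C) and treated gerbil (T).
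4. I will hold each gerbil's replete larvae about eight weeks and rerun the formula on molted nymphs, which captures later deaths.
5. Gerbils will be the replicates, and I will report how many yielded any replete larvae. One incomplete dose could account for all the survivors.
6. I will compare every treated gerbil's plasma fluralaner with its yield to locate the protective level.

Before trusting the answer, I need replete larvae from every control and a comparison of the fraction of applied larvae accounted for in each group. The photographs can support a finding of death while attached. I do not know how large this rig's bias is, so I will compare its totals with the recoveries. None of this establishes field performance.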